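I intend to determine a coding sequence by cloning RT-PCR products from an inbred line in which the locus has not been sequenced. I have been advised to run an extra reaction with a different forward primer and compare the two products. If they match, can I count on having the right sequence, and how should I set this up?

A match justifies provisional acceptance, though a rare or divergent form could escape both primers. Switching primers does expose real bias: at PEP1 in Arabis alpina Dor, which has duplicated first exons, it reverses the majority clone. Extra clones from one reaction cannot correct that skew.

Keep the cDNA and reverse primer constant, and first try a forward site just before the start codon. Sanger-read each product backwards from a shared exon through the first codons. If the traces are clean and match, proceed with that sequence. Otherwise, clone both, count them separately, and trace each form to its genomic source.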